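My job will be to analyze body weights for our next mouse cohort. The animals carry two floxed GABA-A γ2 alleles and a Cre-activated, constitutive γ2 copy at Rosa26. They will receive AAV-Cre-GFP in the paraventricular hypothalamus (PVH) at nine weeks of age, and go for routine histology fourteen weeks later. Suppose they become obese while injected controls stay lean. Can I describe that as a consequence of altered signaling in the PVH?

Cre, floxed γ2 and an adult PVH make me think first about cell death. When these neurons are left without γ2, they undergo apoptosis by eight weeks after injection, and tissue is visibly missing by twelve. Weight alone could not tell me whether such a mouse had overactive neurons or a lesion.

Will these neurons be left without γ2? They will not, because the Cre that removes the native gene also switches on the Rosa26 copy. The death depends on losing the subunit, and neither virus nor surgery produces it alone. Adult replacement increases weight with no cleaved caspase-3 at 14–15 weeks, so it covers our time span. I have no reason to redesign or shorten anything, and the usual caspase stain and neuron counts can accompany the weights.

Crediting the lost rhythm specifically would require showing constant, near-native protein, since an abnormal amount could also change weight. My claim is broader and holds either way. I will compare the weight curves as usual and report obesity from altered PVH signaling.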